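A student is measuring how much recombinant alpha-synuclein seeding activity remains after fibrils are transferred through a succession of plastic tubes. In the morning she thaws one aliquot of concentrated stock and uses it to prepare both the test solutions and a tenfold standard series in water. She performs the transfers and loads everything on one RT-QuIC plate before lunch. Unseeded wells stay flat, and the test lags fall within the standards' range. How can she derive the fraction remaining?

Fit the standards' lags against log concentration, and read the test solutions directly from that line. The relationship follows from roughly exponential early growth. Starting with seed concentration C, fibril mass grows as M = C × exp(kt). Fluorescence leaves baseline at a detectable mass D, giving lag = ln(D/C)/k. Collecting constants gives lag = a − b × log10(C), where b = 2.303/k.

This requires standards and samples to share their activity per unit mass and their growth conditions. That can fail when water dilutions are frozen and thawed, which can shorten lags, especially at low concentrations and after repeated cycles, while dilutions in cerebrospinal fluid appear unchanged. That fluid can itself speed or slow seeding, which calls for spiking several donors' samples. Here, however, everything came from one aliquot, was diluted in water and was loaded that morning. The only freeze preceded dilution and was shared, so ordinary calibration holds.

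Within the straight region, she should calculate C = 10^((a − lag)/b), divide by the starting concentration, and report that fraction with its spread across replicates.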